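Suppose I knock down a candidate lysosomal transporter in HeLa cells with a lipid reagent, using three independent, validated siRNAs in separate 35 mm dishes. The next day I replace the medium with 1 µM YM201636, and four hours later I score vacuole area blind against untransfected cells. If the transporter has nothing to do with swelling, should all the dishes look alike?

Off-target silencing is the standard objection, but three independent sequences cover that reasonably well. They can't control for something that all three share and the reference lacks, namely the delivery chemistry. When a preparatory step leaves material behind, it can weaken the next treatment in every test dish, and the agreement looks like confirmation.

Here that material is the lipid reagent. YM201636 can readily precipitate with transfection reagents, an unexplained bench finding, so all three knockdowns might swell less even if the transporter is irrelevant. They could well still have some vacuoles, because as little as 100 nM gives a mild response over four hours. The result would look just like a convincing partial requirement for your gene.

To make the comparison fair, wash all dishes at least three times with about 2 mL of warm complete medium, then dose from one batch of fresh drug medium. Alongside a non-targeting control, include reagent-only cells, which should vacuolate like untransfected cells if washing is adequate. Examine the dishes for crystals, using transfected cells given vehicle as the baseline. Should crystals appear or the reagent-only cells lag, wash more thoroughly and repeat before crediting the transporter.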